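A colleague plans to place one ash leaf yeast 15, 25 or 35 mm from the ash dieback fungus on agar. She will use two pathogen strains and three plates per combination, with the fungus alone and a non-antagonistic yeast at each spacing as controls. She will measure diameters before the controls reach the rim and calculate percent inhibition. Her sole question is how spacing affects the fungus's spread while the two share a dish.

The detail that matters is that her question ends while the yeast is still in the dish. Spread during that period is exactly what a diameter records.

Had she been selecting antagonists for their lasting effect, I would ask her to transfer plugs to new agar and confirm any that failed to grow. Moderate inhibition of this pathogen is no guide to its later recovery, and a ranking by size overlooks most yeasts that prevent it. Here, however, two colonies of equal width have spread equally far, whether or not either could start again elsewhere.

Her controls suit the purpose. A neighbor with no antagonistic activity still reduces this fungus's growth by something like 15–30%, so having one at every spacing lets her distinguish her yeast's effect from that of simply having company. She should compute 100 × (C − T)/C from the unpaired and paired diameters, C and T, and plot it against distance for each strain beside that baseline.

I recommend running the plan as written.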